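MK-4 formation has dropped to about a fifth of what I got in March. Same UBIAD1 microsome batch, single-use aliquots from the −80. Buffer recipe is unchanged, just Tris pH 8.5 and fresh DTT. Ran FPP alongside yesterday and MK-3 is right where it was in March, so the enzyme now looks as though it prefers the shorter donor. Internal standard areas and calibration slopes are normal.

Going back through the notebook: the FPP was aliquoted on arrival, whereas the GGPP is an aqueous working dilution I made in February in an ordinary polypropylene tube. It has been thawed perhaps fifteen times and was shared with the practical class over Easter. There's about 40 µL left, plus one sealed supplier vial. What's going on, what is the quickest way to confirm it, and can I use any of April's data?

Your GGPP working dilution has almost certainly lost strength, through adsorption to the tube, hydrolysis over repeated thaws, or mishandling at Easter. Unchanged MK-3 shows that the enzyme, menadione and buffer are fine.

To confirm it, open the sealed vial and run old against freshly diluted GGPP in duplicate, using one microsome aliquot, with FPP and no-donor controls. Include an old plus fresh mixture too.

- If fresh GGPP restores March's rate, retire the old tube.
- If fresh works but the mixture is low, the old tube has picked up an inhibitor or phosphatase.
- If fresh is also low, check that it has fully dissolved, then titrate it and compare lot numbers.

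Store the new stock as single-use aliquots at −80 °C in the supplier's recommended solvent, usually methanol with aqueous ammonia, and dilute on the day.

April's FPP results stand, but absolute MK-4 rates, kinetics and donor comparisons need repeating. Don't apply a correction factor, because you don't know how much GGPP was present on each date. Comparisons within one run against its own control are usable as preliminary results if they were above the quantification limit, although low donor can distort inhibitor and mutant effects. Plot your control MK-4 by date to see which runs are affected: a step at Easter would mean the earlier ones may be fine.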